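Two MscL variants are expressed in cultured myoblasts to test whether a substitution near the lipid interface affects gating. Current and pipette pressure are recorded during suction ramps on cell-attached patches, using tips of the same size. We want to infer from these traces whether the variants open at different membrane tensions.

For an unsupported patch, tension is approximately τ = γ + rP/2, where γ is membrane–glass adhesion, r is tip radius and P is suction. A channel opening at tension τ₀ therefore needs P = 2(τ₀ − γ)/r. With r and γ matched, ΔP = 2Δτ₀/r, so pressure differences reflect channel differences.

This assumes that the bilayer bears the load. If the cytoskeleton initially resists stretch, current onset depends largely on when that support yields. Both variants share this support, so their early, flickering partial responses can have similar thresholds even when Δτ₀ is large.

Repeated suction often produces full responses, which are larger, smoother and close abruptly on release. If a fraction f of sweeps is full in both variants, and partial thresholds are equal, pooling leaves a difference of only fΔP. On first ramps, f may be near zero.

It follows that we should cycle each patch, initially about ten times, classify waveforms blind, and compare per-cell mean onset pressures from full responses alone. Partial values are reported separately.

The cytoskeletal explanation is an inference. It predicts that excised patches will match the full thresholds, which we should test.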